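# Interpreting a normal-looking conditional knockout

When you delete a gene in mouse lung epithelium with the standard early driver, Shh-Cre, and see nothing, you might conclude that the gene is dispensable there and that a later driver would add nothing. Yet with the same floxed Wnt5a allele, Shh-Cre gives no apparent branching defect, while the later-acting Sox9-Cre gives mild defects in later branches. The evidence for normal branching with Shh-Cre is anecdotal.

The disagreement holds for one Wnt5a allele in embryonic lung branching and isn't established for other alleles or organs. Results also differ between labs, so check it in your own system. It does not extend to every gene: on a Vangl1-null background, targeting Vangl2 leaves branching looking normal with either driver. Losing both genes throughout the embryo does disturb branching, however, so two negatives alone don't show that a gene is dispensable.

One guess is that Shh-Cre removes Wnt5a incompletely. Alternatively, Sox9-Cre may also delete it in some mesenchyme, where Wnt5a loss visibly misplaces branches. In that case, the Shh-Cre negative could be correct and the second driver could mislead you. These steps help under either explanation.

1. **Repeat a negative knockout with a second driver, even a later one.** This costs another cross, but for Wnt5a it reveals a phenotype that the first driver does not.

2. **Score several stages.** Concentrate on branches formed after the driver becomes active. With Sox9-Cre and Wnt5a, expect normal lungs at 11.5 days post coitus, defects in a minority at 12.5, and defects in roughly two thirds at 13.5. Look at secondary and tertiary branches in the right cranial, right middle and first left lineages. Your time window is working if you can compare branches formed before and after driver onset in mutants and stage-matched controls.

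3. **Measure deletion for each driver.** Assay loss of the floxed exon separately in epithelium and neighboring mesenchyme, at the stage when the branches of interest form.

Until you have shown timely, near-complete loss, report only the result for that genotype, as in "We detected no branching defect in Wnt5a flox/flox; Shh-Cre lungs." Do not suggest that the gene is dispensable.

Then let the deletion measurement decide. If loss is incomplete or late, try another driver or a flox/null design. If a driver also deletes in mesenchyme, do not assign its phenotype to the epithelium alone. If epithelial loss is timely and near-complete and branching is still normal, ideally with both drivers, the usual reading is justified: keep the standard driver and accept the negative for the stages you scored.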